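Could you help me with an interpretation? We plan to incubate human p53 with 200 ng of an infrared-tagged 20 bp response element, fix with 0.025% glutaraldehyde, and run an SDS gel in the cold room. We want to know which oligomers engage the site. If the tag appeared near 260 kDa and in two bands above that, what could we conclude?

You would be reading a signal after a treatment that seems bound to remove it. People tend to be too gloomy about that, because the small feature being detected may persist when much else is destroyed. Formalin kills coral algae, for example, yet those alive at fixation reportedly still keep out trypan blue. No one knows why.

In your case the destructive step is SDS. Since glutaraldehyde is poor at linking duplex DNA, you might expect all the tag at the front, and throw out real complexes as artefacts.

But lightly fixed p53 carries short duplexes through a cold SDS gel, by an unknown means. Your bands would indicate DNA on single, double and triple tetramers, with intensities around 1 : 0.6 : 0.3 for a good site. Skip heating, scan first, and overlay a protein stain. Include a binding-defective mutant, which should still form tetramers but carry no dye. Nonspecific DNA also labels the single tetramer, so before claiming specificity, add a competitor in a second colour and compare the higher bands.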